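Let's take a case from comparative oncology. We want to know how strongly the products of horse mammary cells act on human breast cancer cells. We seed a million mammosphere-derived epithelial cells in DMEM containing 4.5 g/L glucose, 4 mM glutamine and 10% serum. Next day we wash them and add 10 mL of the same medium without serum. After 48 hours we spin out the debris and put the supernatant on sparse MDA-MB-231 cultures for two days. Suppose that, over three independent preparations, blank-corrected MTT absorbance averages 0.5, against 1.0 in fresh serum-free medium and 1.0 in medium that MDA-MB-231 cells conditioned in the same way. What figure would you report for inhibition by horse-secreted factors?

I'll start with the medium, since it has already fed horse cells for two days before the cancer cells see it. Could they simply be starving? Ten millilitres contains about 250 µmol of glucose and 40 µmol of glutamine. A million cells, even allowing for some growth, might use roughly 10 to 30 µmol of glucose and several micromoles of glutamine in that time. To halve the signal in sparse target cultures, they would have to remove most of an essential nutrient, and this generous volume makes that unlikely. The accompanying lactate should be only a few millimolar, which the bicarbonate can buffer. Medium conditioned by the metabolically demanding MDA-MB-231 cells also reads 1.0, arguing against both ordinary exhaustion and deterioration during warm storage.

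Next I consider the serum, the wash and the spin. Some serum protein will remain on the cells and plastic, but it should be greatly diluted, would tend to support growth, and is also present in the self-conditioned control. Any horse cells escaping the spin would reduce MTT themselves and slightly hide inhibition. Neither carry-over plausibly produces a twofold fall.

Then there is the dye. MTT reduction depends on both cell number and activity per cell, so I cannot turn the result directly into a percentage killed. Reducing substances in conditioned medium would generally add colour, and phenol red is common to all groups and largely handled by the blank. This affects how I name the result, but gives me no reason to adjust it.

I would report about 50% inhibition, calculated as 1 − 0.5/1.0, against either control. Specifically, undiluted horse-cell-conditioned medium lowers the MDA-MB-231 MTT signal by half after 48 hours, and factors released by the horse cells are the likeliest cause. No deduction for nutrient depletion is warranted.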